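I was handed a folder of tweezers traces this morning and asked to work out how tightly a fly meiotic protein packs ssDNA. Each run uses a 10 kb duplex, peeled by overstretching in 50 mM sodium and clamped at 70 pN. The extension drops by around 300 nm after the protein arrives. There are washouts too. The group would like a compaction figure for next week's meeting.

Ordinarily I would divide by the length and report 0.03 nm/nt of compaction, but that ignores the peeled strand, which is probably still attached. If the protein clamps it to its partner, each carries only 35 pN and relaxes.

How large would that be? I'll use x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with typical ssDNA values of L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm until I fit our own. Then x(70) − x(35) is nearly 0.05 nm/nt, or about 480 nm here. Partial coupling could supply the whole drop, though these traces cannot prove it.

So I need a lone strand. I'll ask for a construct nicked twice on one strand, overstretch it to shed that segment, verify its bare curve and repeat at 70 pN in the same buffer. I'll check occupancy from binding and washout rates so that poor coverage doesn't fool me. My compaction figure will come from that tether at several forces, since high tension hides real packing.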